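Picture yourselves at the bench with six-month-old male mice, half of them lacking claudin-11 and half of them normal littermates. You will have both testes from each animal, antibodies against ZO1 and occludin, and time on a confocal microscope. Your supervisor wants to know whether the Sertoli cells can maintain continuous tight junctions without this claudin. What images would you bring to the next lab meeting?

Most of you would cut cross-sections and look for the two proteins together near the basement membrane. You would find them there, too. Adult claudin-11 knockouts keep that colocalization, although their Sertoli cells lose close membrane contacts and even antibody-sized tracers get through. Mount their tubules whole, and you see ZO1 in fragments.

So section just one testis from each mouse. Remove the other's capsule, separate the tubules, and give them 5 minutes in 1 mg/ml collagenase at room temperature. Rinse, then fix for 5 hours at 4°C in phosphate-buffered saline with 1% paraformaldehyde and 2 mM calcium chloride. Permeabilize, block, and leave them in ZO1 antibody overnight in the cold before adding the secondary.

Now project confocal stacks of the wall nearest the objective. Without knowing the genotype, try to trace around each cell. Your normal adults should give complete outlines, and if they don't, repair your technique first. Any claim of a seal would also need a tracer. Bring both views to the meeting, and don't call the junctions intact on the strength of the sections.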